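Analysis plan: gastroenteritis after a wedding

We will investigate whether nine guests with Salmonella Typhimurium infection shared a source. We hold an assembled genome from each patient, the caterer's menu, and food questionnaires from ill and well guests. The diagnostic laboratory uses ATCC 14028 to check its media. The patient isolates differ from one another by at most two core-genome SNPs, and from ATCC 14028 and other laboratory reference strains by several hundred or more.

Close similarity needs special interpretation when isolates match a widely distributed control strain. Descendants of ATCC 14028 occur in both laboratory stocks and real infections, so such a match cannot establish contamination or justify excluding a patient. Our isolates lie hundreds of SNPs from the reference strains, far beyond ordinary variation among stocks, so that ambiguity does not arise.

We will therefore conduct a standard outbreak analysis. We will count all nine patients, compare attack rates among guests who did and did not eat each dish, and trace the ingredients of any implicated food.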